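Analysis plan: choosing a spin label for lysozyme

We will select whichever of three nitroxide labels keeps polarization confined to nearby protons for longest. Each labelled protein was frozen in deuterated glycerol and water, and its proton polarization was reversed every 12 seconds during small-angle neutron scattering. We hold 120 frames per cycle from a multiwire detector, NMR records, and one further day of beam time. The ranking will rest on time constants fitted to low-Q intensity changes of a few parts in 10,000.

The remaining day goes to matched solvent, with identical microwave cycling, trigger, framing, geometry and beamstop, and comparable statistics. Multiwire pixels can oscillate with the framing by roughly 7 × 10⁻⁴, with phases differing between rows. Leaked beam spreads this along the wires into low Q, where it survives mean subtraction and could reorder our labels.

On a common scale, we will compute Z = I(Q,frame) − cycle mean for every run, then fit time constants to Z(protein) − Z(solvent). Frames will not be normalized by beam spots, whose apparent transmission changes may be electronic.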